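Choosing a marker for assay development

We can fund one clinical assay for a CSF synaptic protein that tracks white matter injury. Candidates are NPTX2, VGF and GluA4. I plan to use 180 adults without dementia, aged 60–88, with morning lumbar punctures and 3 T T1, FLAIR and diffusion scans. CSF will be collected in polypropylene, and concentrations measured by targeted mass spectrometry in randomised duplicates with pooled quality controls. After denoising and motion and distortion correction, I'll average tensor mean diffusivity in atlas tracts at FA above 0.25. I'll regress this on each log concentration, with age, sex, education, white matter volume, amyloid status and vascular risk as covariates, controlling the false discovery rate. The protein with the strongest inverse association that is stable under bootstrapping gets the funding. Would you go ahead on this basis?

Before reaching a lumbar needle, a synaptic protein is released mainly from grey matter, mixes into the CSF and is carried along for hours. Its concentration reflects fluid volume and turnover as well as release. Across ages 60 to 88, ventricles and sulci vary greatly in size, and people with larger spaces may have lower concentrations of many brain-derived proteins, through altered fluid handling or loss of the tissue supplying them.

Those same spaces affect the scan. Water in CSF diffuses roughly four times faster than in white matter, so slight contamination of voxels beside the ventricles raises mean diffusivity. Atrophy could thus produce both lower protein and higher diffusivity, giving exactly the inverse association being rewarded without corresponding injury inside the tracts. The FA threshold removes mostly fluid voxels, but a coherent tract can remain above 0.25 despite appreciable contamination. Age and white matter volume capture CSF expansion only partly. Bootstrapping and false discovery control would preserve a consistent bias, and the winner might simply be the best atrophy marker.

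Other concerns are smaller. Morning sampling limits daily variation, polypropylene reduces adsorption, and pooled controls reveal analytical drift. Amyloid status and vascular risk cover two major alternative explanations. The FA threshold may exclude some badly injured tissue, but that would mainly weaken associations for all three candidates. A cross-sectional design cannot prove that a marker follows change, although it is reasonable for choosing one to develop.

I would go ahead with two changes, both using the planned scans. First, calculate diffusivity within tract masks eroded away from T1-defined CSF, to limit contamination. Second, add ventricular and grey matter volumes, scaled to head size, to the model. Fund the strongest stable association that survives both, and defer if none does. I am fairly confident that the original analysis risks rewarding atrophy and fluid effects, though much less sure that correcting them will change the winner.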